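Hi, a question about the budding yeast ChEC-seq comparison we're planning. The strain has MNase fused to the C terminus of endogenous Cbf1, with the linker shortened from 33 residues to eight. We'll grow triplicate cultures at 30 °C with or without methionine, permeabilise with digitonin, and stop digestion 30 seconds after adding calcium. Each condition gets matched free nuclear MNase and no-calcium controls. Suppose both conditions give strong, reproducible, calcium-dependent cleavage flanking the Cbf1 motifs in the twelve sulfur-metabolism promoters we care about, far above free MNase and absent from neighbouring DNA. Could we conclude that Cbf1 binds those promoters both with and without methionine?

The main alternative to binding is that MNase simply cuts accessible promoter DNA. Sulfur-metabolism promoters can open up when methionine is withdrawn, but you have a free nuclear MNase control in each condition to capture that. Modest differences in enzyme abundance could change overall cutting, but would hardly produce strong cleavage flanking Cbf1 motifs while sparing neighbouring DNA. Calcium dependence also rules out breaks that were already present or arose during extraction.

The shorter linker deserves a quick calculation. Eight residues span at most about 3 nm, or nine base pairs, with some further reach from the proteins themselves. That could suppress cutting at a bound site with awkward geometry, which would matter if you were interpreting a missing signal. It gives no reason to expect false cuts beside the motif, and it makes cleavage from a distant binding site less likely.

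Timing matters in two ways. Thirty seconds is long enough for a protein to diffuse across a yeast nucleus many times, but cutting by unbound fusion should resemble your free MNase pattern. The washes and permeabilisation take several minutes, comparable to the onset of a methionine starvation response, so you might worry that the two conditions converge. However, that response works mainly through the activator Met4, while Cbf1 recognises its motif directly without needing Met4 activation. Digitonin also releases the metabolites that sustain signalling. Handling might shift occupancy somewhat, but is an implausible source of strong binding at twelve previously empty promoters.

Finally, cleavage accumulates and can saturate within 30 seconds, so similar signals need not mean similar occupancy. Your claim only requires binding to be present, and expression from the endogenous locus makes it unlikely that excess protein is forcing it.

So yes, with those results you could conclude that Cbf1 binds these promoters both with and without methionine. The risk of an artefact is small, and I would go ahead as designed.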